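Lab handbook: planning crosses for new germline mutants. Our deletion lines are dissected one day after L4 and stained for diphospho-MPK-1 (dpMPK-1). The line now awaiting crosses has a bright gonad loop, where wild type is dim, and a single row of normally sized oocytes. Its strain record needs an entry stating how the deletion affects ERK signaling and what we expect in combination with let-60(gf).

1. Score early pachytene separately from midpachytene, loop and oocytes. Ras-driven small oocytes are linked to precocious early pachytene activation.
2. Leave loop-only increases unclassified. Loss of rskn-1 brightens the loop, yet suppresses activated Ras and enhances weak mpk-1.
3. Cross into let-60(gf) and weak mpk-1, then measure oocytes, because these backgrounds reveal direction. Suppressing the first and enhancing the second indicates reduced output. The reverse indicates increased output.
4. Check regional staining and oocyte size before using lip-1 as a reference. Labs disagree on whether its loss raises or lowers signaling.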